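Reading quickly, I would call an antiviral coating useless if it performed no better than bare steel. But during long wet contact, steel itself can sharply reduce recoverable virus. A working coating then scores nearly zero, however tight the replicates, and only an inert plastic surface reveals its activity. What I take from this is that precision cannot rescue an active baseline.

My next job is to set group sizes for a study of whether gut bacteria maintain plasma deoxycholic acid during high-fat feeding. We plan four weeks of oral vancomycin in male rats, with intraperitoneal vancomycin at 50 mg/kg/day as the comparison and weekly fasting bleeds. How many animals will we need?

Before calculating, I notice that my comparison group is also being treated. If both groups move together, the gap shrinks regardless of sample size. The injected rats are my steel, and I have no plastic. I could power the study for a large fall, observe a small difference, and wrongly dismiss the bacteria.

Repeated intraperitoneal vancomycin does lower secondary bile acids in rats, along with hippuric acid, despite mainly renal clearance. It may reach the gut in bile, though that is unproven, and I will need to confirm the response on our diet.

I will pilot both routes, each with its own vehicle, measuring fecal drug and community composition too. Bile acids vary enormously between animals, so I will size the study from pilot variance in log concentrations, using oral drug versus oral vehicle as the main contrast.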